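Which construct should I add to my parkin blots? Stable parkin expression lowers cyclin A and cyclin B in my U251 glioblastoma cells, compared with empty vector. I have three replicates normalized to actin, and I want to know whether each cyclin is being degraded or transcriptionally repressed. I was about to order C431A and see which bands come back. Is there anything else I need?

Best answer: Order wild-type parkin with an N-terminal nuclear export signal (NES). Mutating C431 can disable repression along with ligase activity, so repressed cyclins would look degraded. Don't assume alanine escapes this.

Match wild-type expression to the fusion, confirm nuclear depletion, and calculate (vector − NES)/(vector − wild type) for each band. Near zero supports repression, unless degradation is nuclear. Around one or higher suggests cytoplasmic degradation, which half-life measurements can test. The approach has limited validation, so check by qPCR that your fusion stops lowering whichever transcripts wild type represses.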